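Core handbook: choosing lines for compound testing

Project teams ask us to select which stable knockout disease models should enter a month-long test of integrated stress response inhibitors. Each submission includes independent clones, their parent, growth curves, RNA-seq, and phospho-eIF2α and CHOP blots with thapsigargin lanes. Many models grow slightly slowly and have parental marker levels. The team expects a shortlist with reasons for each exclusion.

1. Retain marker-negative models initially. Adapted cells can conceal mild activation, even when thapsigargin lanes look excellent.
2. Measure ATF4 translation by cytometry, using its upstream open reading frames ahead of a red reporter. GFP from a separate, matching promoter corrects for general expression.
3. Compare median red/GFP with same-day vehicle-treated parents on four days, checking that GFP loss isn't responsible for increases.
4. Shortlist consistent increases across clones that both ISRIB and genetic rescue reverse, since no validated cutoff exists.
5. Assess growth benefit separately, because activation doesn't guarantee it.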